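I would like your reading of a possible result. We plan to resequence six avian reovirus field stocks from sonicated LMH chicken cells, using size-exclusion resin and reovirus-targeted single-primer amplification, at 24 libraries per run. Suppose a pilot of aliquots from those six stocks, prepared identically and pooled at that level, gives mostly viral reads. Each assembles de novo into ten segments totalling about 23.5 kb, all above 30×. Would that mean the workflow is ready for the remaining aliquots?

Yes, it would. The usual worry with this preparation is that chicken nucleic acid passes through the resin and leaves field isolates with only a few percent viral reads. Pools planned for mostly viral libraries then run short, and host rRNA depletion before reverse transcription is the normal answer. Success with a vaccine control would not dismiss that worry.

Your pilot, however, uses the very stocks you will sequence, with the same preparation and pooling. Mostly viral reads would show that host material is not swamping them, and the assemblies would show that every segment is covered. You can take that result at face value.

Process the remaining aliquots exactly as in the pilot, with a vaccine strain if you want a reagent check. Balance the libraries, keep the same read allowance, filter out chicken reads and assemble de novo. Confirm the segment count and total length as usual. A new isolate or fresh harvest would need depletion or its own pilot, but for these six stocks, go ahead at 24 libraries per run without depletion.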